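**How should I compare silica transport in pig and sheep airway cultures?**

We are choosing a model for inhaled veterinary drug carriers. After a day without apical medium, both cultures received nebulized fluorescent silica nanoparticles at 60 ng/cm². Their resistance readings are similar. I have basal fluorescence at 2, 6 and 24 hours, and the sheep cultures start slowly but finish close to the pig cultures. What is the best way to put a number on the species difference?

**Best answer**

Most people would fit the early slopes and report their ratio as a difference in epithelial transport. However, each culture builds its own surface liquid, and the depths can differ severalfold. Four times the depth means a quarter of the starting concentration and a longer journey to the cells. Find out what your particles landed in first.

1. Set aside about ten inserts per species, unused by any assay that adds apical liquid. Remove their medium on the experimental schedule. With 3 µm pores, gently scrape away cells growing underneath.
2. At dosing time, collect their surface liquid with a micropipette, without rinsing. Depth in µm is 10 × volume (µL) / area (cm²). Report the mean and standard deviation. Below about 10 µm, use confocal imaging or give an upper bound.
3. Measure the liquid your nebulizer deposits and add its depth. Starting concentration in µg/mL is 10 × dose (ng/cm²) / total depth (µm).
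4. Pilot several doses, and choose a quantifiable one in the range where the fraction crossing is independent of dose in both species.
5. Straight after exposure, wash the undersides and move the inserts to fresh plates to remove stray aerosol.
6. At early and late times, collect the surface liquid with two apical rinses, keeping it separate from the cells and basal medium. Check the sum against deposition in empty wells.

If the sheep cultures have the deeper layer and hold silica in it longer before catching up, suspect the liquid. Evidence for this effect is thin and comes from gold particles, and there is no validated correction factor. Test it by equalizing or varying the depth, rechecking barrier integrity, and seeing whether the lag follows. Do that before assigning the difference to the cells.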